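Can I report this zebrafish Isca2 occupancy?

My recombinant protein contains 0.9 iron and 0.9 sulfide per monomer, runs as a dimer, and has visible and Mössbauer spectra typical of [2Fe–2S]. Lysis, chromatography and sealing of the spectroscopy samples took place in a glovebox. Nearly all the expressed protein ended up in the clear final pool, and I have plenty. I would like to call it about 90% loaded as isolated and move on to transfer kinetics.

Numbers like these arise when most dimers acquire one [2Fe–2S] cluster in the expression host and keep it through purification. Full loading corresponds to one iron and one sulfide per monomer, so the smaller of your two ratios gives about 90% occupancy. Your Mössbauer spectrum supports the assumed cluster type.

The purification atmosphere needs a second look when a carrier precipitates anaerobically, as tagged mouse ISCA1 can, or when it has been in air, which may alter a cluster without removing it. Those effects are inconsistent across laboratories, so judge by your own preparation. Nearly all your protein stayed soluble, and it was protected from lysis through measurement. You therefore have neither a loss to rescue nor an air exposure to investigate, and a parallel bench preparation would not change your decision.

Report the occupancy as you propose, specifying that it describes recombinant protein. Keep your glovebox procedure, make the routine check that a thawed aliquot retains its spectrum, and start the kinetics under anaerobic conditions.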